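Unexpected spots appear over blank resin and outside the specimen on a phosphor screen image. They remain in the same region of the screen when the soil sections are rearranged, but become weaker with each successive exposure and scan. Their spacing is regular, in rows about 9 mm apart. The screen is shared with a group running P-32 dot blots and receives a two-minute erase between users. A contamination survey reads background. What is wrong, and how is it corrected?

The spots are almost certainly ghost images of the P-32 dot blots, left by incomplete erasure. The 9 mm spacing matches a 96-well layout, and each scan and erase releases more of the stored signal, which explains the fading. Two minutes is often too short after an intense exposure.

- Erase the screen on a bright white light box for 20 to 30 minutes, checking that all the lamps work.
- Scan it immediately, and repeat the erase until the grid is invisible at high display contrast.
- Keep it alone in a clean, dark cassette for a normal exposure time, then rescan. If the image is uniform, the screen is ready to use.

A faint grid can return after severe overexposure and should diminish with further erasing. If it instead builds up at much the same rate after every erase, suspect trace P-32 below the survey's sensitivity. Clean the screen with the manufacturer's recommended cleaner, wipe the cassette and retest. Any remaining P-32 will halve every 14.3 days.

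Repeat the affected soil exposures, because a fading ghost cannot be subtracted reliably. In future, have the blot group erase fully after use, and take a blank scan before each soil exposure. A separate screen for low-activity samples is the best permanent fix.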